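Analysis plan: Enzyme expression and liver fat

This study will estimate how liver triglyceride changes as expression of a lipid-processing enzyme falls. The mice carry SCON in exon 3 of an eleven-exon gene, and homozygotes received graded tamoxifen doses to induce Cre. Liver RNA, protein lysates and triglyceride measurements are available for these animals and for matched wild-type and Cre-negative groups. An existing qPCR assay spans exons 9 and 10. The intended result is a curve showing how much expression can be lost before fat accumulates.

The curve requires a measure of intact mRNA. The cassette divides exon 3 into upstream part A and downstream part B, and its donor can splice directly to exon 4. At an affected locus, B is lost from some transcripts before Cre and essentially all transcripts from recombined alleles. The existing assay counts these messages and could place the threshold too high. Results vary between laboratories and alleles, and the frequency of skipping is unknown, so we will test this line first.

1. We will confirm that B's length is not divisible by three and that joining A to exon 4 creates an early stop. In-frame skipping could preserve enzyme function and would call for another insertion site.

2. We will run RT-PCR from exon 2 to exons 4, 5 and 6 in every group. Skipping shortens the product by B, while retention adds 189 bases before Cre or 55 afterwards. Finding the remnant will not exclude skipping.

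3. We will sequence major and minor bands, treating extra bands shared with wild type as probable native isoforms.

4. We will seek rare retention with a cassette primer, a synthetic positive template and controls lacking reverse transcriptase. Products linking the cassette only to B may represent excised RNA.

5. Most importantly, we will quantify the junction of B and exon 4 alongside the distant junction. For each, ΔCt is target Ct minus reference Ct, ΔΔCt subtracts the wild-type mean ΔCt, and percent expression is 100 × 2^(−ΔΔCt). A lower B value supports skipping.

6. We will plot triglyceride against the B junction value, with wild type as the baseline and Cre-negative mice at their measured level. Cassette-retaining transcripts also contain this junction, so substantial retention would make protein the better axis.

7. We will confirm protein loss by immunoblot. Residual distant signal is compatible with a null when B is absent and the frame is shifted.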